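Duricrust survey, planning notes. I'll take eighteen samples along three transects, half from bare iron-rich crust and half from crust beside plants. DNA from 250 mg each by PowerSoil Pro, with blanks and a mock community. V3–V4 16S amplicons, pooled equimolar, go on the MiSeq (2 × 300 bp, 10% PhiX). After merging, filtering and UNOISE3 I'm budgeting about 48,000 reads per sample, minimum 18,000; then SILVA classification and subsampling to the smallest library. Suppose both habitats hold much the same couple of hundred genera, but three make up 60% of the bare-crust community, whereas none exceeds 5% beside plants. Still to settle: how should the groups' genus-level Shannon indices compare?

Shannon reflects richness and evenness; with richness similar, evenness decides. Three genera at 20% each, with the remainder spread evenly, cap bare crust at about 3.4 (natural logs). Beside plants I'd expect roughly 4–5, with a ceiling of 5.3 for 200 genera.

Could 18,000 reads miss enough rare genera to matter? A genus at 0.1% still gives about 18 reads. Those liable to drop out lie around 0.01% or below and contribute at most about 0.001 each, so losing dozens barely touches a gap of roughly one unit. Both groups are also subsampled equally.

Shannon should be clearly higher beside plants, because that community is more even.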